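When does "no effect" mean "already supplied"?

A nitric oxide donor changes the voltage of isolated snail neurons but does little in intact nerve tissue. The tissue makes its own nitric oxide, probably enough to saturate the response, and blocking production restores the effect.

An iron carrier may likewise barely improve bacterial growth in medium enriched with casamino acids, because that protein digest already delivers iron through an unidentified compound. In each case, the control is receiving a version of the treatment.

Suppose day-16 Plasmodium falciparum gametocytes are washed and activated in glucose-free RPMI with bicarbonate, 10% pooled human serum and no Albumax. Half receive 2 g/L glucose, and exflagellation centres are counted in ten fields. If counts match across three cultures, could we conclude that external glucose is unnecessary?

This control also contains a complex mixture able to satisfy the need before anything is added. Serum, like the tissue or digest, is a source, providing a saturating 500 µM or so of glucose. Matching counts would conceal the requirement. Complete removal is unsuitable here, since serum-free exflagellation is erratic even with glucose.

1. Use 0.1% serum, contributing about 5 µM glucose against a half-maximal requirement near 100 µM.
2. Split the medium and add 2 g/L glucose to half.
3. Wash three times, briefly, at 37°C in the matching medium.
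4. Activate in that medium with 100 µM xanthurenic acid at room temperature.
5. Count at 20 minutes, expecting full exflagellation with glucose and none without.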